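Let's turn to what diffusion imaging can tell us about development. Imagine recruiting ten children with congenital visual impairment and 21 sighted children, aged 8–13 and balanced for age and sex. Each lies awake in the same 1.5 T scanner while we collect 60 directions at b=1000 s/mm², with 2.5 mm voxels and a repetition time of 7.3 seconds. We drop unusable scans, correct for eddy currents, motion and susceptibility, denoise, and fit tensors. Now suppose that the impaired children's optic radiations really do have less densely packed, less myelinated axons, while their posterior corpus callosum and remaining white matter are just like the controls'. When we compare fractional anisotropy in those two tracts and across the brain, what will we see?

Water diffuses more readily along axons than across them, because membranes and myelin obstruct sideways movement. Fractional anisotropy measures that directional preference. Where axons are more loosely packed and less myelinated, we expect radial diffusivity to rise and anisotropy to fall.

We might wonder whether one group moves more during the seven or eight minutes of scanning, since motion can also alter anisotropy. To mislead us, though, it would have to survive both the removal of poor scans and the correction, then be large enough to cancel a real deficit or create one elsewhere. Residual motion is likely to be modest, and its effects spread over many tracts, including the posterior callosum. It is unlikely to single out the optic radiations.

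We should therefore see lower fractional anisotropy in the impaired children's optic radiations, with similar values between groups in the posterior corpus callosum. Whole-brain averages should barely differ, because the radiations make up little of the white matter, and any differences detected in a voxelwise map should concentrate along those tracts.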